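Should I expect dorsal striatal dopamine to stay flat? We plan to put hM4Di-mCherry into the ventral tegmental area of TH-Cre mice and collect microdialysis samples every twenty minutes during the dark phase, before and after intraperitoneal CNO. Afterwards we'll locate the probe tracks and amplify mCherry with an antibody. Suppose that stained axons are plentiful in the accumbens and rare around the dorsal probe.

Best answer: Notice that your evidence concerns a protein's abundance at one end of a cell, while your drug can act at the other. A tagged protein is visible only where enough of it gathers. Branches below that threshold disappear from the image, but remain subject to whatever happens at the cell body.

Your probe could thus sit among unstained axons whose parent neurons carry plenty of hM4Di. Predicting a flat trace overstates how confined the inhibition is, and might lead you to dismiss a real fall as drift or an off-target drug effect.

In this preparation, hM4Di-mCherry can mark a narrower striatal field than mCherry alone, despite amplification and comparable cell-body expression. The two proteins are probably trafficked differently. Rare dorsal fibers show that little receptor is detectable there, and cannot tell you that few dorsal axons belong to inhibited neurons. Dopamine may fall, and the stain can't say by how much.

For a better forecast, examine mice given unfused mCherry with the same serotype, promoter, titer, volume, coordinates and expression time. Compare the midbrain populations, particularly any spill into the substantia nigra, which supplies dorsal striatum, and process the probe-level sections identically. Fibers there would identify output that could be reduced. Then let your dialysis decide whether it is, comparing CNO with vehicle before describing the site as spared.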